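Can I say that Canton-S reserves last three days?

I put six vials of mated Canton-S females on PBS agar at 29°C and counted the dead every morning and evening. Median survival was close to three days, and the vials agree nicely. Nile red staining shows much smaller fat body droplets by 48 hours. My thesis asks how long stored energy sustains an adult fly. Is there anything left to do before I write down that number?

**Best answer**

Yes, repeat it on a different medium. PBS offers mostly sodium chloride and no trace metals, and flies on it can die with usable fuel left. Your estimate could be days short. Agreement among vials cannot expose a bias they all share, and smaller droplets show only that fat is being spent.

Use the holidic diet's salts, metals and buffer in 2% agar. I am quoting from memory, so check the original recipe. For a litre, autoclave 20 g agar with roughly 850 mL purified water and let it cool to around 60°C. Stir in 100 mL sterile buffer (3 mL glacial acetic acid, 3 g KH₂PO₄, 1 g NaHCO₃). Using individual stocks, add 250 mg CaCl₂·6H₂O, 250 mg MgSO₄, 25 mg FeSO₄·7H₂O, 25 mg ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O. Top up and pour, leaving out sugars, amino acids, lipids, nucleic acid precursors and vitamins.

House 15 females per vial at 65% humidity, flip on alternate days, and keep your counting schedule. The last survivors may reach about ten days at 29°C.

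Alongside, run PBS, water agar and the mineral recipe minus acetic acid, preferably at the same pH. That last arm controls for the acid's roughly 10 kcal/L, which appears to matter little. If those flies outlive the PBS group, reserves alone did not set your three days. Before writing "exhausted", measure triglyceride and glycogen in dying flies.

Extend your staining to at least day seven, using a pilot curve to budget vials. Oenocytes gain lipid for about three days and subsequently lose it, while neighbouring fat body acquires small droplets after about day five.

Support for this is still narrow and the cause is unknown, so rely on your controls and don't rescale the old number. State medium, strain, sex and temperature beside the new one.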